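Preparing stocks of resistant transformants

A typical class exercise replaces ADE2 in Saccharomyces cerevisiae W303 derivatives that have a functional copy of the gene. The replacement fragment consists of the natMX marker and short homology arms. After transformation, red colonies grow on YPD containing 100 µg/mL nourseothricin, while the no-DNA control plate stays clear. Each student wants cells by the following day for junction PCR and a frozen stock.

An ordinary selective overnight is appropriate. Poor growth in nourseothricin broth is a concern when S. cerevisiae carries a SAT1-flipper with the leaky Candida albicans MAL2 promoter, probably because FLP keeps excising the marker. Such strains are propagated on selective agar. Here the marker is natMX, which is stable and encodes no recombinase. Inoculate a purified colony into liquid YPD with 100 µg/mL nourseothricin and shake overnight at 30 °C. Freeze a portion in 15% glycerol at −80 °C, and extract DNA from the remainder to check both junctions.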